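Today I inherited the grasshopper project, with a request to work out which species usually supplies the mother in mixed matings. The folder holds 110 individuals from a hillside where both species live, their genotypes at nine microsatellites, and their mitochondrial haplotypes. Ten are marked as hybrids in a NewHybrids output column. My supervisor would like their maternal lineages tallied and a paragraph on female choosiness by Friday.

My tally means nothing unless mixed matings happen. Nine microsatellites can leave about a tenth of pure individuals labelled hybrid, which would cover all ten. That rate is only loosely established, so I need ours. I'll simulate pure and crossed genotypes from near and distant references, reuse the original settings, and check whether ten convincingly exceeds 110 times the parental miscall rate. Then I'll see whether the calls survive Structure at K = 2, subsampling and removal of references. I'll request SNP confirmation, and on Friday report only putative hybrids, leaving choosiness aside.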